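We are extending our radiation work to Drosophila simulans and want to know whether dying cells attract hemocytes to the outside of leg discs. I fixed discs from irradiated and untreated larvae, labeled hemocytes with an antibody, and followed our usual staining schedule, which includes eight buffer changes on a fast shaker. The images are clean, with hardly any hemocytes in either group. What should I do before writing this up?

Titrate the washes first, because hard shaking can strip recruited hemocytes. Omitting washes also fails, leaving a variable coat of bystanders. Using melanogaster reporter discs, compare controls with a known recruiter across zero to five gentle, rotating 10-minute washes. Look for sparse, consistent controls while the recruiter keeps cells, typically at three or four. That difference in retention is the measurement. Check your entire antibody schedule against this curve, counting agitated incubations, then repeat the experiment. Findings vary among laboratories, so confirm that the separation carries over to irradiated simulans.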